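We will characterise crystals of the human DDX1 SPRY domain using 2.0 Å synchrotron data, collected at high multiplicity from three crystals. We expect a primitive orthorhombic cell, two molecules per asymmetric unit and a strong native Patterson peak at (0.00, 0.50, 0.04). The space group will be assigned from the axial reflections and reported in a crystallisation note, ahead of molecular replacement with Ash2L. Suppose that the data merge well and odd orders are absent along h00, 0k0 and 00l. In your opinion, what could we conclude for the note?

Each measured intensity begins as the summed scattering of all molecules in the cell. Good merging supports orthorhombic point symmetry, but says nothing about whether each twofold is a rotation or a screw. That assignment rests on the axial absences, so the question is whether anything else could remove those reflections.

The Patterson peak indicates that the two independent molecules have nearly the same orientation and are separated by (0, 0.50, 0.04). Adding their waves multiplies the intensity by a factor roughly proportional to cos²[π(0.50k + 0.04l)]. Along h00 this factor is one, so missing odd orders do indicate a screw axis along a. Along 00l it varies slowly, weakening both odd and even orders near l = 12 or 13, but leaving low orders and those near 25 strong. Odd absences beside strong even neighbours therefore support a screw axis along c.

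Along 0k0, however, the factor is zero for every odd k. The translation extinguishes precisely the reflections that a screw axis along b would remove, and the 0.04 offset gives no help because l is zero. Differences between the two molecules could leave some intensity, particularly at high resolution, but with a strong Patterson peak it may well be lost in the noise. High multiplicity improves the chance of detecting that remainder without making its absence decisive, and all three crystals share the same packing. The apparent absences are thus expected with or without the third screw axis.

The note can report a primitive orthorhombic crystal with translational noncrystallographic symmetry and screw axes along a and c, but the space group remains either P2₁2₁2₁ or P2₁22₁ (P2₁2₁2 after reindexing). The data should be kept merged in P222 with the axial reflections retained. Molecular replacement with Ash2L should test both candidates with correction for the translation, and because the wrong one may also score well, the final assignment should await comparison of refined maps and free R factors.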